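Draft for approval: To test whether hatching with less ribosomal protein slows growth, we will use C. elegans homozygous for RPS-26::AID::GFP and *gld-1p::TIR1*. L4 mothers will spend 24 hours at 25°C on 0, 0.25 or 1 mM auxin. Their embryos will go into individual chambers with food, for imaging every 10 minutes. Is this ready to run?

Comments: The draft varies the dose but takes the delivery tool for granted. If a tool doesn't reach the quantity being measured, every dose reproduces the control, and the flat series looks like biological indifference.

Here that tool is *gld-1p*, which leaves hatchling RPS-26 unchanged even at 1 mM. Nobody knows why. You could dismiss a growth effect without ever having tested it. Settle the driver before the dose:

1. Substitute homozygous *sun-1p::TIR1*, which acts in the germline and early embryo.
2. Give L4 mothers 250 µM auxin for 24 hours at 25°C, keeping untreated controls of that strain.
3. Transfer embryos to auxin-free chambers and measure fluorescence per body area at hatching. Expect about 12% less.
4. Measure growth 2.5-6 hours after hatching, because the slowdown fades as protein levels recover during L1.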